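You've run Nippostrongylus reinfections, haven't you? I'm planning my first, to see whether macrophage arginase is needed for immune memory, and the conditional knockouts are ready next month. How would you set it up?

As an AI, I haven't run any, but I'd compare knockouts with Cre-negative floxed littermates, each with primary and secondary infection groups. The primary groups let you separate lost memory from generally weaker resistance. Aim for six to eight mice per group per harvest.

Give 500 L3 subcutaneously, or saline, and confirm infection by egg counts on days six to eight and clearance by day fourteen. After four to six weeks, challenge everyone with 500 L3 from one batch. Count lung larvae on day two, letting them migrate from minced tissue at 37°C, and gut worms on day five. If mice are scarce, prioritise day five. A requirement for arginase would show as less protection in knockouts relative to their own primary controls.

Check Arg1 deletion in lung macrophages after infection, since LysM-Cre can be incomplete, while Tie2-Cre deletes more thoroughly but also affects endothelium and other blood cells, including ILC2s. Constitutive deletion can't separate forming memory from using it, so follow a positive result with inducible deletion or an inhibitor such as BEC at challenge.

Start your larval cultures now and practise lung recovery in a few wild-type mice. Larvae settle quickly, so resuspend before every injection, and watch breathing and weight closely for the first four days.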